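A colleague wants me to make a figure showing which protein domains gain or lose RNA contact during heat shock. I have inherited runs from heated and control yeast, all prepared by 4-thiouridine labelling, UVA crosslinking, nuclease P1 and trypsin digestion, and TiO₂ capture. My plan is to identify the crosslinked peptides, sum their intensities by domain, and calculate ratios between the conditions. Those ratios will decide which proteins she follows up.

My ratios could miss much of the signal if I assume P1's usual 5′-monophosphate. The top adduct can instead be the diphosphate, 4-thio-UMP − H₂S + HPO₃. Before summing anything, I will search +385.9916 Da as well as +306.0253 Da and quantify both. I should not mistake the heavier species for heat-induced phosphorylation: its predominance survives protein phosphatase, so the added phosphate appears to be the nucleotide's. Because that predominance is not widely replicated, I will check each condition's adduct shares and ask for a lambda phosphatase control.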